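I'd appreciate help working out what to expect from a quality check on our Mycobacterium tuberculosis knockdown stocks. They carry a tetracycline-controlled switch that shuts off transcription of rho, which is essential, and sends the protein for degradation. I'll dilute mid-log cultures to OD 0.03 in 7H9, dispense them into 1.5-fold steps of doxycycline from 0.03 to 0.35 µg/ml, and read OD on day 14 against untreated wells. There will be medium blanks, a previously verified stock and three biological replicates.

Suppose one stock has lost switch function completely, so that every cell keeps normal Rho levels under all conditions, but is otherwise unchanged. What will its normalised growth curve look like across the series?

If every cell keeps normal Rho levels, doxycycline has lost its intended route to stopping growth. So I ask how this stock could still give a falling curve and wrongly pass the check, while the blanks stayed clear and the verified stock behaved properly.

The step those controls cannot see is direct antibiotic action. Doxycycline inhibits translation, and the verified stock would stop growing whether the cause was Rho depletion or ribosome inhibition. For that to mislead me, though, it would have to suppress growth substantially at 0.35 µg/ml or below. M. tuberculosis is fairly insensitive to doxycycline, with inhibitory concentrations of roughly several µg/ml or more, about an order of magnitude above the top of this series. The drug also loses some activity during two weeks in warm medium. I could imagine a slight dip in the highest wells, but nothing resembling the loss of an essential protein.

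I also wonder whether the day 14 reading could hide something. Cultures starting at OD 0.03 may be approaching a plateau by then, allowing mildly slowed wells to catch up. That would only flatten any small direct drug effect. It should not erase the contrast with a working stock, whose growth stops once Rho is sufficiently depleted. And because the failure is stipulated to affect every cell, there is no responsive subpopulation to produce a partial drop.

I therefore expect an essentially flat curve at about 1, or 100% of untreated growth, from 0.03 to 0.35 µg/ml, with at most a small decline at the top and no midpoint to fit. The verified stock should fall towards background as doxycycline passes its switching threshold, so the check should distinguish the two clearly.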